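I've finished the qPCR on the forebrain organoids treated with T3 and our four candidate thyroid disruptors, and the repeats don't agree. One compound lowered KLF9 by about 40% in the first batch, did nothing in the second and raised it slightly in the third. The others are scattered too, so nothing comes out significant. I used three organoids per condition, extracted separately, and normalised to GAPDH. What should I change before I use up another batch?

Most likely, organoid variability is swamping any effect, and three per condition is too few to resolve 40%. Move to four pools of three size-matched organoids per condition, testing fewer compounds if necessary.

First, though, rerun your existing cDNA with two more references, such as TBP and RPLP0, because GAPDH shifts with hypoxia and organoid size. Add HR as a second target and FOXG1 to check batch identity.

Then check each batch's response to T3 alone. If it's weak or inconsistent, fix that first, remembering that standard B27 contains T3. Use a half-maximal dose, since saturation hides inhibition, and include an antagonist such as NH-3.

Analyse delta Ct values with batch as a blocking factor. If the antagonist works consistently and your candidates don't, they may be inactive at those doses. Before concluding that, check by ELISA whether they slow T3 loss from the medium, since transport or deiodinase inhibitors can leave KLF9 flat over days and even raise it over weeks.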